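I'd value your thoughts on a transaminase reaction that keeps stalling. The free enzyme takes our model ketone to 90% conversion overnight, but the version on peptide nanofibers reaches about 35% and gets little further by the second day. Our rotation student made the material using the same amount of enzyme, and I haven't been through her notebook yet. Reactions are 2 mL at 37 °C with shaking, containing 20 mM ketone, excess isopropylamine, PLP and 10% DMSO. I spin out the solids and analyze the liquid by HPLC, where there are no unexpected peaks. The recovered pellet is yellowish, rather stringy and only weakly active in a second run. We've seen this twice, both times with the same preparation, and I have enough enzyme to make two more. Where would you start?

Start with her notebook, before spending more enzyme. Both failures share one preparation, and my best bet is that it held too little active enzyme, which then faded during the reaction. Check the pH after peptide addition, whether the enzyme went in before the fibers formed, whether PLP was present during loading and washing, and whether the supernatant was assayed.

Then work through these with any leftover material:

1. Compare its initial rate with free enzyme, and assay any saved washes. Active washes mean poor capture, so use more peptide or less salt. Low activity everywhere suggests damage, so neutralize the peptide before adding enzyme. Unassembled peptide can also inhibit some enzymes, so if freshly dissolved peptide slows yours at the right pH, form and wash the fibers before loading.

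2. Add 1 mM fresh PLP to a stalled sample. Peptide amines can trap it, and a restart means you need more throughout. Yellow alone proves little, since the enzyme's own cofactor is yellow.

3. Compare shaking with gentle rocking at 30 °C. Stringiness suggests matted fibers or denatured protein, and gentler conditions help both.

4. Extract the pellet with acetonitrile and check that ketone plus amine totals 20 mM across pellet and liquid. If the fibers retain either, quench whole samples before spinning.

Make the next batch yourself, split into small trials with PLP present throughout, and keep the last portion of enzyme in reserve. If it still stalls, try free enzyme with washed, empty fibers. Failure there points to the peptide, and I'd switch to a methacrylate carrier.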